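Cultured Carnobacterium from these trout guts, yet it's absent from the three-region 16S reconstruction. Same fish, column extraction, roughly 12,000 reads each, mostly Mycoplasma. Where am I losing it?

Most likely it's there, but below your detection limit. Plates can recover a few Carnobacterium cells while the dominant Mycoplasma won't grow on them. At about 4,000 reads per region, something at 0.01% averages less than one read, and reconstruction may need support from several regions.

The quickest check is to classify each region's reads separately, before abundance filtering, and look for Carnobacterium or its family. Then consider these causes in order:

1. It's too rare. Expect zero or a few scattered reads. Compare your colony counts with total 16S qPCR per gram, allowing for roughly eight copies per Carnobacterium genome. Around 0.01%, sequencing 100,000 to 200,000 reads per fish should find it. Much lower, and extra depth is poor value, especially if you needed enrichment to culture it.

2. It isn't lysing. Mycoplasma has no wall and opens easily, while Gram-positive cells can survive a plain column protocol. Split a sample and give half 20 mg/ml lysozyme for 30 to 60 minutes at 37°C, followed by two 45-second rounds with 0.1 mm beads. A clear gain by Carnobacterium qPCR means you should switch methods.

3. The reconstruction drops or renames it. This is your answer if the regional reads are there in reasonable numbers. Sanger sequence your isolate's 16S, add it to the reference database, and rerun with lower count thresholds.

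4. One primer pair misses it. Suspect this if two regions have plenty of reads and the third has none. Check the isolate's sequence for mismatches near the primers' 3' ends, then adjust that primer or omit the region.

On the next run, include isolate DNA alone and gut homogenate spiked with a tenfold series of counted cells. The first tests the primers and pipeline, and the second gives your real detection limit. Plate and extract from the same homogenate, since mucosa and contents can differ considerably.

If you mainly need to track this organism, genus-specific qPCR is the cheaper, more sensitive fallback.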